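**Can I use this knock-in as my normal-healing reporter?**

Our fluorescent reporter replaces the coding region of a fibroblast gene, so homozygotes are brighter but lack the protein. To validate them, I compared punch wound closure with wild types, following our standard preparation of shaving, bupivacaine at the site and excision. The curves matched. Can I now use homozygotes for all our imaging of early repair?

**Best answer:** Your validation only covers bupivacaine-treated skin. The drug's drag on healing can outlast the nerve block by days and flatten a true genotype difference, even with equal doses and unchanged closing dates.

Before switching, randomise homozygotes and wild types to saline or bupivacaine side by side, all with substitute pain relief chosen with your vet. Scale areas to baseline and compare per-mouse areas under the curve over the first five days. Look for drug-slowed wild types and a gap that widens with saline. Results elsewhere are mixed, so let that comparison decide.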